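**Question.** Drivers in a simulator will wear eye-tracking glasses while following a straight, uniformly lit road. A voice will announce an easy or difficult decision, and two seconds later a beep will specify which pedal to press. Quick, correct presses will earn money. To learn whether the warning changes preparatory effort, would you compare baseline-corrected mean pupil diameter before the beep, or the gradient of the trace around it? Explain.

**Model answer.** Changing scenery often spoils pupil measurements in driving, but this road is uniformly lit.

More consequential is the pairing of a fixed wait with a detector that has some inertia. A fixed wait allows activity to be concentrated at its end, and a slow detector reveals recent activity in how quickly it is moving before its reading has changed much.

Drivers may brace themselves only as the beep approaches. Their mean diameters could then be nearly equal, and a useful warning would be dismissed as ineffective. Late preparation is the probable reason that size can miss effects in cued laboratory tasks, although its extension to driving needs testing.

I would choose the gradient as the more sensitive index of preparation. I would fit a straight line to each driver's cleaned average for each warning, initially from 700 ms before the beep to 300 ms after. Before comparing warnings, I would adjust the start to the last rise in the combined trace, and use unannounced beeps to check that the window closes before the sound itself moves the pupil. Keeping diameter for comparison, I would look for steeper gradients after difficult warnings, with the same direction under small changes of window.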